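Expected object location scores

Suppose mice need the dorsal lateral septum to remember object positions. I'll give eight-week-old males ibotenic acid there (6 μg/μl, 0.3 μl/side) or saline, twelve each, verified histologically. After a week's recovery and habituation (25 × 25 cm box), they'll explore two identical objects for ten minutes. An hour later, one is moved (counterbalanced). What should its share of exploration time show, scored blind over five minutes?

The object location task relies on a mouse's tendency to investigate whatever has changed. Because the objects are identical and equally familiar, a preference for the moved one requires some memory of the original arrangement. The score is time at the moved object divided by time at both, so a mouse without that memory should average 50%. Ten minutes of exploration and a one-hour delay are well within a normal mouse's ability.

Ibotenic acid kills neurons near the injection by overexciting them, while largely sparing passing fibres. After a week, the acute excitation is over and the neurons are lost, so the dorsal lateral septum will be out of action during both learning and testing.

Septal damage can also alter activity and anxiety, which raises the question of whether the score could fall just because the mice explore differently. However, a general rise or fall in exploration affects both objects and largely cancels in the ratio, and counterbalancing handles a preference for one side. Mice would have to barely investigate the objects for the score to become unreliable. That is unlikely after habituation, and it would be evident in the times you already record.

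Saline mice should therefore favour the moved object, giving it roughly 60–70% of their exploration time. On your assumption, mice with confirmed lesions should give it about 50%, dividing their time evenly between the objects. Individual scores will overlap, and incomplete lesions may leave some preference, but twelve per group gives a reasonable chance of detecting a gap this large. Compare the groups directly, as well as testing each against 50%. Expect controls above chance and lesioned mice lower, close to chance.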